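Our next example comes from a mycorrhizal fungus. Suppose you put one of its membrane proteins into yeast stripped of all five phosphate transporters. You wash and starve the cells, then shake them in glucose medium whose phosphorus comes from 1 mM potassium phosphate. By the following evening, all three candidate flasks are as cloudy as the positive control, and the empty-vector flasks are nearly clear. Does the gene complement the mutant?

We normally judge by growth on phosphate alone, which can miss a transporter too weak to feed the cell by itself. That is why a negative deserves retesting with and without 1 mM glycerol-3-phosphate to support basal growth. But look at your flasks. They are cloudy, so this protein has already met the demand, and the supplement is unnecessary. Measure the optical densities, compare them with the empty vector, and report complementation. If you want direct proof of transport, follow up with radiolabeled phosphate.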